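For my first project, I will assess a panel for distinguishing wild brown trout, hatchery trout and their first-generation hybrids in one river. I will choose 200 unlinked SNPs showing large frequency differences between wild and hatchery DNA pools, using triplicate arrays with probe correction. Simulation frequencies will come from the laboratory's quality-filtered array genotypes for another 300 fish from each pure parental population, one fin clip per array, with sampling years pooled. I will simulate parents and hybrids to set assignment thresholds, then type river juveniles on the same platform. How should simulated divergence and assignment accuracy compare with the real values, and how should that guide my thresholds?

Let's follow the allele frequencies from discovery to simulation. When we pick the 200 largest differences between pools, we favor SNPs whose measurement errors happened to exaggerate the difference. Triplicates and probe correction reduce that error without removing it, so simulating from the pool estimates would overstate divergence and accuracy. But our frequencies come from another 300 fish per population, whose errors played no part in selection. We expect their differences to shrink from the pool values toward the truth.

Next we consider the reference estimates themselves. One clip per array gives individual genotypes, so unequal contributions to a pool no longer matter. With 600 gene copies, a frequency has a standard error of at most about 0.02, which adds negligible apparent divergence beside large real differences. The references are pure, so admixture is not pulling them together. Quality filtering could shift frequencies if particular genotypes fail preferentially, but juveniles are typed on the same platform and should share those calling tendencies under routine filtering. Occasional miscalls have little leverage across 200 loci.

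Our simulated fish come from averaged years, whereas real juveniles come from particular parents. Drift among cohorts could make real scores somewhat more scattered, but it has no consistent direction across unlinked loci, and pooling years protects us from one unusual cohort. A wholesale broodstock replacement would be different, though nothing here suggests one. Drawing one allele from each parental population also matches how a real first-generation hybrid forms, and unlinked markers justify drawing loci independently. Backcrosses, if present, would fall between classes, but our accuracy estimate concerns the three classes specified.

We should therefore expect simulated divergence and accuracy to lie close to the real values for those classes, with little risk of meaningful optimism. We can set thresholds from the simulations at the misassignment rate we are willing to accept, without an extra correction for marker selection, and type the juveniles.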